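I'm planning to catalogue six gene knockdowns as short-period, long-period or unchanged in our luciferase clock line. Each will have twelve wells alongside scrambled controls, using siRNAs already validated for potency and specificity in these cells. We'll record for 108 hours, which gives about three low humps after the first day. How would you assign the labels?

Most people would ask about off-target silencing, but your validation covers that.

I'd look at turning a whole curve into a category by a single procedure. Replicates test the noise within that procedure, so a label can seem secure and still flip under an equally reasonable one. In brain imaging, rankings of cleaning methods can reverse when a denoiser's random start changes, although resampling people from one run shows none of that spread.

Your counterpart to that start is the period estimator. A knockdown that reshapes three low humps could move each landmark differently, and a gene could enter the catalogue on the wrong side. This is probably why weak rhythms can show significant shortening and lengthening in the very same traces.

Use five estimators on hours 24 to 96 of the detrended recordings: a damped cosine fit, and intervals between peaks, troughs, rising crossings and falling crossings. Compare each knockdown with controls separately for each, by permutation with Bonferroni correction, and list every difference. Assign "short" or "long" where the directions agree and more than one difference is significant, use "unchanged" (meaning no change detected) where none is significant, mark an effect found by just one estimator as tentative, and add an "unresolved" category for any knockdown whose significant effects oppose each other.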